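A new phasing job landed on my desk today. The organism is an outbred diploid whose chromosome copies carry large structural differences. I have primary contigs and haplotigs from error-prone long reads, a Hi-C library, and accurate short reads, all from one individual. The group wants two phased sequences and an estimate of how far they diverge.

A quick run could badly understate divergence, because FALCON-Phase cuts haplotigs down to their aligned spans, sometimes dropping tens of megabases. Unless my version loses little, I will edit the placement script to give every placed haplotig a start of zero and an end at its full length, keeping its aligned location. Merqury, run before and after on both phases combined, should show barely any new missing heterozygous k-mers, although that proves retention only. I will estimate divergence from unzip-style haplotigs aligned to the phased primary, since pseudohaplotypes disguise hemizygous regions as homozygous.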